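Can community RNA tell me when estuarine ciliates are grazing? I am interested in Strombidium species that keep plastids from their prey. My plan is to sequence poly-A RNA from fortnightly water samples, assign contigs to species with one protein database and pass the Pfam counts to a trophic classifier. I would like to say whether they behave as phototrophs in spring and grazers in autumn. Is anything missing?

You are missing a test of whether the labels survive a change of reference. With certain coastal dinoflagellates, one binning database gives a seasonal switch and another gives none, from the same sequences. That does not show that ciliates have the problem, but it makes a single set of calls provisional.

Find another database that also holds your Strombidium species. Reassign the same contigs at the same identity cutoff, and process both sets identically. Compare them date by date, using only dates when each has enough expressed families for the classifier.

Then look at known biology and each bin's summed expression of photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy genes. Remember that these ciliates borrow their plastids, so photosynthesis transcripts may be scarce in a ciliate bin. A mismatch deserves a flag, but a better-looking profile does not identify the correct database, since that database also built the profile.

If both runs give the spring-to-autumn change and the pathways fit, publish it as a prediction to test with ingestion measurements. If not, give both series and leave the seasonal question open.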